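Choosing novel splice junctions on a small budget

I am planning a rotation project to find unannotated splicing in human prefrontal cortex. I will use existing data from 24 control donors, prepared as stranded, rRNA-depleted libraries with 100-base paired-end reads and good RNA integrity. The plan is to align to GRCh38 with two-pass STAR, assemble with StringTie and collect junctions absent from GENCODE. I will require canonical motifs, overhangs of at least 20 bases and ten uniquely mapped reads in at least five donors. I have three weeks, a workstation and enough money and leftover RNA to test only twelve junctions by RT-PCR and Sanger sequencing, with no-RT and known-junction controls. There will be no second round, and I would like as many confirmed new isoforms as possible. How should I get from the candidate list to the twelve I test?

With no second round, the costliest pick is a junction that exists only in the alignment. Your thresholds guard against random errors, but would they catch a mistake that STAR makes in every donor? Suppose two similar repeats lie near each other. An unspliced read with a few mismatches may fit best with its first half in one copy and its second half in the other. The same sequences offer the same splice motifs in everyone, and the best alignment still counts as unique. Your libraries raise this risk, because rRNA depletion retains intronic RNA full of repeats.

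I would therefore screen before ranking, with EASTR or an equivalent script. Compare the sequence surrounding the two splice sites of each candidate, and map any matching segments back to the genome. Remove junctions whose flanks are both similar and highly repeated, along with their reads. Overlap with a repeat is not enough to reject one, as repeats also supply real exons.

Run StringTie on the cleaned alignments, rank the remaining novel junctions by donor and read support, and take the top twelve that allow specific primers.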